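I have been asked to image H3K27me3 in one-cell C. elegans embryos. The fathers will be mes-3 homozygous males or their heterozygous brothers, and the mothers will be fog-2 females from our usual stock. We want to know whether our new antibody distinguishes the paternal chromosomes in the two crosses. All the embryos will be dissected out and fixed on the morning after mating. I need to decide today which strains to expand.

Does it matter which females I use? It would if I were scoring the offspring for adult sterility. That consequence of unmarked sperm reportedly needs mes-3/+; fem-2(ts) mothers, and the working conditions are feminization at 24 °C followed by rearing of offspring at 15 °C. Fertile offspring from fog-2 mothers would then tell me little.

These embryos, however, will be fixed, and I am scoring them at the one-cell stage. Whether sperm chromosomes arrive with the mark depends on the father's germline. I do not need a sensitized mother to see that, so the fog-2 females will do.

I will expand the usual stock, isolate L4 females, and mate them to each kind of male. I will fix and stain both groups together, include a DNA stain, and image coded slides with identical settings. The oocyte-derived chromosomes give me a positive staining control inside each embryo. If the antibody is specific, it should label both parental sets in the control cross and only the maternal set when the father is homozygous.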